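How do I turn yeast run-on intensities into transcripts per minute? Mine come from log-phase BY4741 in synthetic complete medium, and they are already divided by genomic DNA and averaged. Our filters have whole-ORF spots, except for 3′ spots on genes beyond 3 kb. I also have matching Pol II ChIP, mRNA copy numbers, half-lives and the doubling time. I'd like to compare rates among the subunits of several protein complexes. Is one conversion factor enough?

Even after genomic DNA normalization, yeast run-on intensities lose more signal with increasing ORF length than Pol II ChIP does. A conversion factor preserves that excess, making your small subunits look too active. So does merely matching the spot types at 3 kb.

Remove it first. Z-score both log2 datasets over their common genes, saving the run-on mean and SD. For each spot type separately, fit both assays against length with lowess, trying a 20% span. Then use:

corrected signal = 2^[(run-on z − run-on fit + ChIP fit) × SD + mean]

Replot against length. The result should track ChIP without an added jump. The evidence covers just one platform and presumes ChIP's trend is genuine, so skip this adjustment if your fits already overlap.

Next, calculate steady-state rates as copies per cell × ln2 × (1/half-life + 1/doubling time), with times in minutes. Scale the corrected signals against roughly the 2,000 genes with the highest such rates. This supplies units without changing ranks. Your rates will assume uniform elongation speed and, with double-stranded spots, include antisense transcription.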